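Where does signal go when a model has no place for it? Neutron scattering from oil-water mixtures is usually fitted with one blurred boundary. Bulky sugar surfactants probably add another layer, and the fit responds by overstating the boundary's area.

Brain perfusion MRI tracks magnetically labelled blood water, usually assuming that none reaches cerebrospinal fluid. Some does, and is credited to nearby grey matter. In both, an imposed structure distorts whatever remains adjustable.

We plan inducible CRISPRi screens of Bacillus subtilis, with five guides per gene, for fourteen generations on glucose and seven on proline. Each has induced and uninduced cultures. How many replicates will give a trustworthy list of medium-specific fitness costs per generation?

Scoring per generation also imposes a structure, whose errors will probably surface in the comparison.

| Role | Scattering | MRI | Screen |
|---|---|---|---|
| Imposed | One boundary | Silent fluid | Log2 fold change proportional to generations |
| Omitted | Probable extra layer | Fluid signal | Possible plateau or lag |
| Distorted | Area | Perfusion | Medium effect |

A plateau would create false proline hits, and delayed knockdown false glucose hits. Replicates share the bias, so no number suffices. Since its source is uncertain, the correction is empirical.

Plot long-screen against short-screen log2 fold changes. Unless the trend is straight with slope two, estimate each strain's doublings as n = m + log2((x + 0.5)/b), where m is culture generations, and x and b are induced and mean uninduced counts per million. Align all induced samples by cyclic LOESS, rebuild counts from the aligned doublings, and only then test the medium-by-induction interaction.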